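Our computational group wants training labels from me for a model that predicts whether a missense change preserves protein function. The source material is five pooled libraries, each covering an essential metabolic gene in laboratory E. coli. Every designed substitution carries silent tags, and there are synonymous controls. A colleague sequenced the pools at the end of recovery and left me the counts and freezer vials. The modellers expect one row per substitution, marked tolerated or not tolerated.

I could label everything with reads as tolerated by this afternoon, but some of those rows would be lethal edits that haven't yet cleared. Worse, clearance speed varies by gene, so the model could learn that a slowly depleting protein is a forgiving one. Rescaling wouldn't tell me which rows were wrong. The labels must come from further growth, at a shared point where dropout has settled in all five pools.

The current data still give me editing coverage, through the fraction of synonymous controls seen. Throughout, I'll accept only reads carrying the substitution together with its tags, so that sequencing errors rarely pass as survivors.

I'll grow the vials overnight and call that sample generation zero. Each pool then goes into three flasks, held at OD600 0.5 or less. Every dilution must carry around 1,000 edited cells per variant, which may mean many more cells in total. I'll harvest when summed log2(final OD/starting OD) reaches 5, 10 and 15.

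Next comes the main decision. With depth per variant matched, I'll trace the fraction of edits under about ten reads for each gene and pick a generation where every trace is essentially flat. Support for 15 is narrow, so I'll keep passaging if even one is rising. Presence at that endpoint sets the label. I'll also supply each gene's tolerated count over its designed count, and the fall since recovery.

Slow viable mutants may get lost too, so I want a fitness column. For variants with five or more initial reads, it will hold the slope of log frequency on generations, weighted by inverse Poisson variance, minus the modal slope. Survivors with very negative values get a warning.

Before handing over, I'll confirm that catalytic-site changes dropped out, compare independently built libraries, and reconstruct any implausible survivors.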